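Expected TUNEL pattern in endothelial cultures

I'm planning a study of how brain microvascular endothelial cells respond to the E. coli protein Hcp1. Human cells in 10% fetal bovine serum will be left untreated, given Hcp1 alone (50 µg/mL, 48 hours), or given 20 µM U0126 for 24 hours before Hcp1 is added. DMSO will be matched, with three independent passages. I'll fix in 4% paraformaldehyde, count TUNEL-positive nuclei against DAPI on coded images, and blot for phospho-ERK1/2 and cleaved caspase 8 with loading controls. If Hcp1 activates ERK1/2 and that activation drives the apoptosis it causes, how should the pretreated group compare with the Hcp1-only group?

**The U0126-pretreated group should have a clearly lower TUNEL-positive fraction than the Hcp1-only group**, along with less phospho-ERK1/2 and less cleaved caspase 8. Untreated cells should show little apoptosis, Hcp1-only cells the most, and pretreated cells an intermediate or near-baseline amount.

U0126 inhibits MEK1/2, the kinases that phosphorylate ERK1/2, and 20 µM is a usual effective concentration in cells grown with serum. If Hcp1 causes apoptosis through ERK activation, blocking that step should interrupt the signal. Caspase 8 cleavage should fall if it lies downstream of ERK, followed by the DNA fragmentation that TUNEL detects. Inhibition is reversible, so keep U0126 in the medium when you add Hcp1. Your phospho-ERK blot will show whether the block is still in place at harvest.

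One reasonable worry is that ERK also supports endothelial growth and survival, so about 72 hours of inhibition might cause some apoptosis of its own. To hide the protection, the drug would have to kill about as many cells as it rescues. That is unlikely in 10% serum, which sustains other survival signals, particularly PI3K–Akt. Slower proliferation is the more likely effect, and scoring TUNEL as a fraction of DAPI-stained nuclei allows for the lower cell number. Any modest toxicity would push the pretreated value upwards, making the rescue look smaller without creating a false one. Matched DMSO takes care of the solvent's contribution.

You should therefore see phospho-ERK1/2, cleaved caspase 8 and TUNEL staining rise with Hcp1 and fall with pretreatment, in the same direction across your three passages. Phospho-ERK may even drop below the untreated level, because U0126 also blocks serum-driven activity. Apoptosis need not return all the way to baseline for the result to support your hypothesis.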